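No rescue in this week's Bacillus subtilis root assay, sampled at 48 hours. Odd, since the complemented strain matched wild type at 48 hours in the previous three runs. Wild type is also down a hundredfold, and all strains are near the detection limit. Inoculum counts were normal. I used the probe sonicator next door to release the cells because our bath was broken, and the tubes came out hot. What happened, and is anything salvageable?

The probe almost certainly killed your cells. It delivers far more energy than a bath, and both cavitation and heat kill vegetative Bacillus. With wild type down a hundredfold and everything near the detection limit, this run couldn't have shown rescue, so it doesn't count against your previous three.

Exclude it as a technical failure and record why. Don't scale up the counts or replate for numbers, because the survivors are probably enriched for spores and may not reflect colonization. Any unsonicated roots are still useful for imaging or as a separately labeled later time point. Promptly frozen suspensions might give a rough comparison by qPCR, but repeating is probably easier.

If you need another run before the bath is fixed, borrow one or vortex rinsed roots in 1 mL of PBS with a few 3 mm glass beads for one to two minutes. Check recovery on spare wild type roots against your earlier counts. Should you have to use the probe, start at minimum amplitude on ice, with ten one-second pulses separated by five-second rests.

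To confirm the cause overnight, split a wild type suspension and plate it untreated, vortexed and probed at this week's settings. Heating a portion at 80°C for 20 minutes will show whether spores account for the survivors. If probing barely lowers the count, check the seedlings and medium next.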